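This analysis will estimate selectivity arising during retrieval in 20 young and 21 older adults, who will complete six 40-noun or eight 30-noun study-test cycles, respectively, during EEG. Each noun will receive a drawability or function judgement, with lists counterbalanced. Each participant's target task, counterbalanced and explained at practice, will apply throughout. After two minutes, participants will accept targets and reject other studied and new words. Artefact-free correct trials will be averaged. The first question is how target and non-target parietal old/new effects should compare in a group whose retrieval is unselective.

The obvious expectation is that unselective retrieval will give equal parietal old/new effects for targets and non-targets. Both kinds of word would be recollected, and counterbalancing should even out differences in memorability between the two judgements. A larger target effect would then indicate selective retrieval.

However, this requires both kinds of word to be encoded equally well. Participants learn their target task at practice and keep it for six or eight cycles, so they know while studying each noun whether they will later need to accept it. They can elaborate targets and give non-targets only a cursory judgement, at little cost, since a forgotten non-target is still correctly rejected as new. The parietal effect grows with the amount recollected, so weaker encoding would shrink the non-target effect without any selection at test. Counterbalancing cannot remove this, because the advantage follows whichever task is the target. Averaging correct trials also retains forgotten non-targets while excluding forgotten targets, which pushes the same way.

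A group with unselective retrieval could therefore well show a larger effect for targets, and an age difference could reflect study strategy. To isolate retrieval, we will need to vary the target task unpredictably between cycles, announce it only after each study phase, and check non-target memory. As currently designed, the difference measures encoding and retrieval influences together, and zero is not a safe baseline for unselective retrieval.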